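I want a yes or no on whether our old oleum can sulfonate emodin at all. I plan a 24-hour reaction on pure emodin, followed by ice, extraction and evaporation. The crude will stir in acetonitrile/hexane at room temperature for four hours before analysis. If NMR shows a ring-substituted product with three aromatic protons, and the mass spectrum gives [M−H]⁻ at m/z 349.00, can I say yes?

You are holding an acidic crude before measuring it, and anything left in reactive company may be recorded in a later form than the one first made. That does happen here. Any di- or trisulfonated emodin will revert to a single monosulfonic acid within about three hours in those solvents, presumably by hydrolysis, which is a handy way to prepare it.

For this to mislead you, though, your conclusion would have to depend on how many groups were originally attached. You ask only whether any were. Losing groups cannot produce a sulfonated compound from emodin that never reacted, so the monosulfonic acid answers your question whether it formed directly or by reversal.

Run the test as planned. With those spectra, you can say that your oleum sulfonates emodin.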